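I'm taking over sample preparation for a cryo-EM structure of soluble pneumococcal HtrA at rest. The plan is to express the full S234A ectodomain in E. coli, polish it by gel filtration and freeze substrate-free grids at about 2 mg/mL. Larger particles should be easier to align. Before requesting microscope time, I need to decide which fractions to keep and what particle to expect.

Ordinarily I'd freeze the inactive mutant's largest well-defined species, but here that could give me a hexamer structure wrongly labeled as the resting enzyme. S234A forms hexamers alongside monomers without added substrate. The wild type runs as a monomer, without the textbook trimer.

So I'll first compare intact, active wild type with S234A on one calibrated column, in grid buffer, at matched loads bracketing 2 mg/mL. If they disagree, I'll assign the resting state from the wild type and replan around it, even though a monomer is an awkwardly small cryo-EM target.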